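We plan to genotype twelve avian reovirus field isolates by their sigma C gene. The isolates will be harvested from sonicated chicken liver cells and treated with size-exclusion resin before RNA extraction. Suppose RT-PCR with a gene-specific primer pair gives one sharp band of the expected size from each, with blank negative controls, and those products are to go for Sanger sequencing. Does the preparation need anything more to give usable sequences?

The answer follows from which molecules generate the signal.

In a whole-genome library, reads are drawn from all the molecules that carry adapters. If V of them are viral and H come from the host, the viral fraction is roughly f = V ÷ (V + H). With N reads of length L and a genome of length G, mean depth is N × L × f ÷ G.

For field isolates from lysed chicken cells, host nucleic acid survives the resin, and f can be just a few percent even after reovirus-targeted single-primer amplification. Depth falls in proportion. Host rRNA depletion, with its DNase treatment and cleanup, reduces H, which is why it belongs in that workflow.

Here, however, the template is a clean, specific amplicon read by Sanger sequencing. Two gene-specific primers have copied one region until it dominates the product. The sequencing primer then extends along that product, and the trace is the combined signal from its copies. There is no fixed supply of reads for host molecules to take, so N and f never enter the calculation. What matters is having enough of a single template, which the sharp band supports.

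The ordinary procedure therefore applies.

1. Purify each PCR product to remove leftover primers and nucleotides, which would interfere with sequencing.
2. Measure its concentration and dilute it to the sequencing facility's specification.
3. Submit separate forward and reverse reactions, so that each covers the other's weak start.
4. Trim poor-quality ends and inspect the traces for overlapping peaks.
5. Join the two reads into a consensus and confirm that it matches sigma C.
6. Align it with reference sequences to assign the genotype.

Depletion would add cost and about two hours to address competition that this measurement does not have. Skip it and sequence the amplicons as planned.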